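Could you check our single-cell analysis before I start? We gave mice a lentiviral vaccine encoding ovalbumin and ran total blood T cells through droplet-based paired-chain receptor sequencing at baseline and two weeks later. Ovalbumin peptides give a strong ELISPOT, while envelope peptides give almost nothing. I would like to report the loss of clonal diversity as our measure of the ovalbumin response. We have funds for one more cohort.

A before-and-after comparison is customary, but it counts every expanding clone, whatever it recognizes, and pairing the chains does not reveal specificity. Empty vector alone can cut diversity about as much as vaccine, perhaps tenfold. Your ELISPOT cannot exclude that, because it tests only selected peptides and one cytokine. Evidence for that magnitude is thin, so measure it on your instrument.

Spend the cohort on vaccine versus empty vector, matched for production, dose, route and schedule. Sequence both groups at both times and downsample to equal cell numbers. From clonotype frequencies p, compute D = exp(−Σ p ln p), then compare log10(D_after/D_before) per mouse between groups. Credit ovalbumin only with the excess change.

If the drops match, the ovalbumin response may still be substantial. Compare the share of cells in clones above 1%, and V and J usage, against mouse-to-mouse variation, as these may discriminate better. Confirm candidates by sequencing multimer-sorted cells.

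Meanwhile, describe your current drop as following immunization, with vector and antigen contributions unresolved.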